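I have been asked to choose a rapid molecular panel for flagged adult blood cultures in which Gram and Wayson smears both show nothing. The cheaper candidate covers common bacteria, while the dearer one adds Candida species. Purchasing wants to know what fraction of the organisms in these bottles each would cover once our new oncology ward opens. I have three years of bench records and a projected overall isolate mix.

I first need to know what will reach the panel. Scoring against the overall mix would flatter the bacterial option, since microscopy already catches nearly all bacteria. Yeasts, largely Candida albicans, might be half of the remaining organisms, though that figure needs local confirmation.

For each group, I will count initial Gram detections, Wayson rescues and double misses, then divide double misses by their combined total. I will multiply this rate by projected prevalence and normalise across groups. Adding the shares that each panel targets gives purchasing its coverage figure.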